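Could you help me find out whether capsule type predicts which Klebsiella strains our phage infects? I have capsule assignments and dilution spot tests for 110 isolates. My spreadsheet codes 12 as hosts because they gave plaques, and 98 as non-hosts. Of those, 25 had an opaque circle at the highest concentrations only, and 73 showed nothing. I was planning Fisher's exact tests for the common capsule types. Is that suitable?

The test is reasonable, but 25 of your labels are unresolved. A phage can produce progeny without spreading fast enough to make a plaque. Even a few hidden hosts could shift an association resting on 12 positives. Recoding all 25 as hosts is also unsafe, because a capsule depolymerase can leave a circle without productive infection.

1. Grow each of the 25 to exponential phase, add roughly one phage per ten cells, and take a starting titre.
2. Include phage in medium alone, phage with its propagation strain, and uninfected isolates.
3. Shake at 37 °C for 24 hours, remove the bacteria, and count plaques on the propagation strain.
4. Compute log10(final titre / starting titre) from duplicate cultures on at least two separate occasions.
5. Recode an isolate as a host if its rise consistently exceeds both titration error and any change in medium alone. Record which assay identified it.

Then run your association tests. Until the broth results arrive, code these isolates as undetermined and treat any capsule association as provisional.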